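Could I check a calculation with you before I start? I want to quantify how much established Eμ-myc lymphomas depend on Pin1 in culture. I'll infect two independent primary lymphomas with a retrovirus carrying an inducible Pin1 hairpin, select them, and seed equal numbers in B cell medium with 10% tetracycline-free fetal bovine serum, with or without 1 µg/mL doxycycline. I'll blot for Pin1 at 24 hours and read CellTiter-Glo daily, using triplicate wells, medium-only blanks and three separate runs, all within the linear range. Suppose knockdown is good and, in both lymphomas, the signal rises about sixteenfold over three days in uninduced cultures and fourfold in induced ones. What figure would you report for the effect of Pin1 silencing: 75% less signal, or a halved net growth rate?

Your two figures describe the same data, but they behave differently over time. Sixteenfold is four doublings in three days, and fourfold is two. The 75% deficit depends on when you stop: at constant rates it would be 50% at a day and a half and about 94% at six days. The rate ratio stays the same.

If Pin1 were irrelevant, could doxycycline alone give this result? It can inhibit mitochondrial translation, and CellTiter-Glo measures ATP, so it could affect both growth and signal per cell. However, it would have to remove three quarters of the signal in three days. At 1 µg/mL, a routine induction dose, effects are usually much smaller, so this is an unlikely explanation. A neutral hairpin with and without doxycycline would measure any small contribution.

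Silencing might also make cells smaller, lowering ATP per cell. That would need to be fourfold to explain the whole gap, which is implausible. A modest size change would only shift the estimate somewhat, and your daily readings will show whether the log-scale curves keep diverging.

I would report a halved net growth rate, about 0.46 versus 0.92 per day, or an apparent doubling time of 36 versus 18 hours. Give each lymphoma separately, using blank-subtracted signals, and mention 75% less signal only as the day-three observation. Describe the rate as an ATP-based three-day average, since knockdown takes time to develop and net growth combines division and death.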